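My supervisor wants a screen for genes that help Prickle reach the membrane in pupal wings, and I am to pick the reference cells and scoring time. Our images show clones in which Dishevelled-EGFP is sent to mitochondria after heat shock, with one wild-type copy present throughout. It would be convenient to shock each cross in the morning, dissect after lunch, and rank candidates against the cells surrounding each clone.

That schedule could scramble my ranking. Sequestration can free Prickle despite wild-type Dishevelled, even though null clones barely show this, but the release may fade within an hour. By afternoon, normal and slow recovery could look identical. Distal neighbors can release Prickle too, spoiling my denominator. Before screening, I'll dissect straight after the shock and hourly thereafter, tracing cytoplasmic signal through successive cells on either side of the clones. That gives me our tool's recovery time and the distance to undisturbed cells. Each candidate then gets scored at time zero and during recovery.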